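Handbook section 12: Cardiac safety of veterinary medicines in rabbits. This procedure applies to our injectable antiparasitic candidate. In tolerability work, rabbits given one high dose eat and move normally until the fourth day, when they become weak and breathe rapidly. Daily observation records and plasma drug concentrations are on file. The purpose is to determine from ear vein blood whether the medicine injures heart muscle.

1. Confirm from the records how long the rabbits look healthy, and sample within that period. Cardiac markers can rise after the drug peak and fade before illness, so bleeding at those two moments may miss lasting damage.
2. Collect blood at about 24 and 48 hours, adding 6–8 hours where possible. This matters most, because it covers both early and late release.
3. Include 72 hours if welfare limits permit, since rabbit troponin may still be climbing. Treat a bleed during illness as an extra, because a normal value then excludes little.
4. Bleed vehicle controls on the same schedule and by the same technique, since handling can affect the readings.
5. Give troponin I more weight than myoglobin or heart-type fatty acid binding protein, which skeletal muscle also releases.
6. At necropsy, fix heart tissue in glutaraldehyde for electron microscopy. Routine sections may show necrosis by 72 hours, but normal ones do not overrule raised troponin.
7. Verify the schedule with a pilot time course, because results vary between laboratories. Limit negative conclusions to the hours tested.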